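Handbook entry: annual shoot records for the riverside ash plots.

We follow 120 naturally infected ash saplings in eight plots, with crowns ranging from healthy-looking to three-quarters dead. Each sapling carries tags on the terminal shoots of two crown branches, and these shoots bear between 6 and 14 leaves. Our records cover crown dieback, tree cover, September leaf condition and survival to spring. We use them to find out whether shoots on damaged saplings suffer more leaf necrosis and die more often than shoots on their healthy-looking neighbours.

Analyse all these shoots together. Pooling misleads when a sample contains very vigorous shoots with more than 20 leaves, usually collar sprouts, which can stay healthy on badly damaged trees and hide their condition. Our tags are all on crown branches with at most 14 leaves per shoot, so there is no such class to separate.

1. Keep tagging two branch terminals per sapling, noting shoot origin and crown dieback. Using the same kind of shoot throughout makes the trees comparable.
2. Count total leaves, necrotic leaves and leaf scars each September. The scars record leaves that have already fallen, giving a measure of defoliation.
3. Check survival in spring. Enter a shoot as missing if girdling below the annual growth killed it, because that infection may not have come through its own leaves.
4. Replace dead shoots with ordinary branch shoots, and dead saplings with symptomatic ones. Otherwise the sample will gradually fill with sprouts and tolerant trees.
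5. Graph necrosis and mortality against leaf count within each plot and year. This routine look also shows whether new tags remain comparable with the old ones.
6. Fit a binomial model for logit(necrosis probability) using crown status and tree cover. Link it to a second for logit(mortality probability) using those variables plus necrosis probability and defoliation. Give both models tree and plot-by-year random effects, because shoots sharing a tree or a local season are not independent.
7. Report the estimates and intervals from the full sample. A refit with and without vigorous shoots is unnecessary, since both fits would use identical records.

Expect broadly similar leaf necrosis across crown classes, with roughly four times the odds of shoot death on trees showing dieback. These scores describe damage. To assess inoculum production, overwinter fallen rachises, incubate them moist and score apothecia.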